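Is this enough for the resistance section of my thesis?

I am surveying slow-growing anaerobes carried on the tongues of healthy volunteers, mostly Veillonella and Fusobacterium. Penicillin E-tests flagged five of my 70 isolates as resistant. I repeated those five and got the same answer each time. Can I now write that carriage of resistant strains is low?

Not yet, because the 65 you left alone are the ones that could change your conclusion. With fastidious anaerobes, E-tests tend to put the penicillin minimum inhibitory concentration too low, and something like half of the resistant isolates can slip through. That figure is too loosely supported to use as a correction, so check your own collection.

Run agar dilution on all 65, or a randomly chosen subset, plus your five. Use twofold penicillin steps bracketing the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spot roughly 100,000 colony-forming units, include reference strains and drug-free controls, and read after 48 hours anaerobically against the same breakpoint.

Your estimate is p + (1 − p)q. Here p is 5/70 if all five are confirmed, and q is the share of retested "susceptibles" that turn out resistant.

If nobody can run this for you, nitrocefin may reveal beta-lactamase producers, though negatives won't rule out resistance. Then write that the susceptible results were unconfirmed and the real frequency could be much higher.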